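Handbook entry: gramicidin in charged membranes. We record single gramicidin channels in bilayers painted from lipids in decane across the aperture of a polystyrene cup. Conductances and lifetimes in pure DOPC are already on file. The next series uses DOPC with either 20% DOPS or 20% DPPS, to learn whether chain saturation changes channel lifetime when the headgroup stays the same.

1. Suspend each mixture in water at 30 mM total lipid. DPPS dissolves too poorly in decane for painting, and replacing it with DOPS removes the saturation being tested.
2. Mix 5 µL with 1 µL of gramicidin liposomes and vacuum-dry over the aperture for 60 minutes, depositing everything together.
3. Fill the cup with buffer, press its top to clear the plug, and fill the outer chamber.
4. Reseal with a brush dipped in plain decane, which helps hydrated lipid form a bilayer.
5. Check capacitance and channel activity, because this procedure needs validating for gramicidin.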